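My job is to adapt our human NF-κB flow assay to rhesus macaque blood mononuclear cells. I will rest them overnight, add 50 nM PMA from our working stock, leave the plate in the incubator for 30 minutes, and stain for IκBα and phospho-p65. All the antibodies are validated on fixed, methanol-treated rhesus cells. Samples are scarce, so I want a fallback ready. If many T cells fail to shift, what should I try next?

Cross-reactivity is the first thing people would question, but the validation covers that. The tempting fallback is to complete the standard stimulus pair, and that would mean troubleshooting an upstream signal with a recipe designed for a downstream function. A function that integrates several pathways has more requirements than any one of them, so the apparently missing ingredient may have nothing to do with the failure.

Here that ingredient is ionomycin, which T cells need for full cytokine production. My markers report an earlier step that protein kinase C can probably drive alone. Adding ionomycin could mask degraded PMA or slow warming, and I would spend scarce cells recording a species difference that might not exist.

In human cells, 50 nM PMA for 30 minutes activates NF-κB in essentially all T and B cells with no ionomycin, though not robustly in monocytes. That rests on few donors, and I can only suspect that macaques match.

My fallback will therefore be to repeat PMA alone from a fresh aliquot, in tubes in a 37°C water bath, with human cells alongside. I will stop with ten volumes of fixative for 10 minutes at 37°C and compare each lineage with its own vehicle. The human lymphocytes should shift as whole populations, and if they don't, I have a procedure to fix. Only if they do, while rhesus T cells still lag, will I vary dose and time and test ionomycin.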